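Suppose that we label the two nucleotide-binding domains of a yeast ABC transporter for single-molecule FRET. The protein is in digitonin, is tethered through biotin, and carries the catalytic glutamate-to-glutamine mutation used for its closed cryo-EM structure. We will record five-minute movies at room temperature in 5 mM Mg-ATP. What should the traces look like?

Any prediction of steady high FRET rests on having disabled one way out of a state. Where a second mechanism gives the same outcome, losing the first may change very little. A lamin protein that assembles poorly, for example, can still sit at the nuclear rim, because its lipid anchor holds it there.

Here the outcome is reopening. The mutation blocks the exit through ATP hydrolysis, but the domains can also part by simply reversing closure. The structure doesn't exclude this, since it shows which state is abundant and not how long each visit lasts. We should therefore suspect that the traces will be interrupted. How often depends on the protein: mutant bovine MRP1 reopens after about 30 seconds, just like wild type, whereas mutant TmrAB has a closed half-life of about 24 minutes.

Because the mutation need not prolong closure, test it beside wild type with and without 1 mM orthovanadate, keeping ATP and saturating substrate present. Measure both the closed fraction and the closed dwell time, since vanadate leaves some transporters mostly open. Use light dim enough for the dyes to outlast the dwells, and count reversible FRET drops separately from bleaching. Call either preparation trapped only if it clearly outlasts untreated wild type.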